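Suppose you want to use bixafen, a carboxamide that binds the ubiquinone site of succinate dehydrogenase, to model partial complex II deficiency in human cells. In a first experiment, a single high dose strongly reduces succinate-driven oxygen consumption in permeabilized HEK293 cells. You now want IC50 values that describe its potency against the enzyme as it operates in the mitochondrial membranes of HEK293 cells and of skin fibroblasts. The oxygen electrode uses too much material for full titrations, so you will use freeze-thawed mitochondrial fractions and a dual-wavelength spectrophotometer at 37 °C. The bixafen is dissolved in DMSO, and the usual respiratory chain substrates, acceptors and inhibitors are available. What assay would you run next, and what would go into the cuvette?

Bixafen acts at the ubiquinone site, so the assay must make electrons leave through that site. Phenazine-mediated dye reduction can draw them from the iron-sulfur centres and would underreport inhibition. That leaves the usual assay with a short-chain quinone and DCPIP, or succinate to cytochrome c through endogenous ubiquinone.

The target is potency in the native membrane. Added quinone at 50 to 100 µM supplies 50 to 100 nmol per millilitre, whereas 30 µg of mitochondrial protein brings only some tens of picomoles of Q10. That thousandfold excess of a lipophilic analogue partitions into the membranes and competes at the site bixafen occupies, so the IC50 would depend on the analogue and its concentration. The coupled assay keeps the natural substrate at its natural level.

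Its possible weakness is that complex III might limit the rate and mask partial inhibition. However, complex III capacity usually exceeds that of complex II severalfold, so complex II should hold most of the control, increasingly so as it is inhibited. Freeze-thawing gives cytochrome c access and retains Q10. Oxaloacetate inhibition is relieved by preincubation with succinate, and matching protein between titrations keeps partitioning of bixafen comparable.

I would run succinate-cytochrome c reductase, with no added quinone. A 1 mL cuvette would hold 50 mM potassium phosphate at pH 7.4, about 30 µg of mitochondrial protein, 10 mM succinate, 2 µM rotenone, 0.5 mM KCN and bixafen in a constant 0.5% DMSO, omitting albumin because it would bind the drug. After ten minutes at 37 °C, I would start with 50 µM oxidized cytochrome c, follow 550 minus 540 nm, and fit the malonate-sensitive initial rates. I am fairly confident this gives the relevant IC50 for both cell types. My one check would be the highest bixafen dose against decylubiquinol-cytochrome c activity, to confirm that complex III is spared.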